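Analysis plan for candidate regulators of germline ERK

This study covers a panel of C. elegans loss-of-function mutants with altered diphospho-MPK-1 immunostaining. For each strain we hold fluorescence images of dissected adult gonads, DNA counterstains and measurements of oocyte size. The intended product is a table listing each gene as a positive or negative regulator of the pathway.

Classify each gene by how its loss modifies both weak mpk-1 and activated let-60, comparing all genotypes at 20 and 25 °C. Enter it as positive for oocyte growth control if the mutation aggravates the large oocytes of the first and corrects the small oocytes of the second. Enter it as negative for the converse.

Ranking by brightness would misfile rskn-1, whose mutant gains loop signal but gives the positive pattern. That evidence comes from a single deletion and supports direction only. Size alone also fails, because ooc-5 oocytes are small with normal staining.

For imaging, tag genotypes with distinct marker antibodies, stain them together, and use one slide at the wild-type exposure. Tabulate early pachytene, midpachytene, loop and proximal oocyte values. Give early pachytene most weight, as untimely activation there is thought to underlie the Ras phenotype.

Corroborate each entry with HTP-1 phosphorylation and any persistence of pachytene nuclei past the loop. Give lip-1 no advance classification. Reports on it conflict, so test the relevant region and output directly.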